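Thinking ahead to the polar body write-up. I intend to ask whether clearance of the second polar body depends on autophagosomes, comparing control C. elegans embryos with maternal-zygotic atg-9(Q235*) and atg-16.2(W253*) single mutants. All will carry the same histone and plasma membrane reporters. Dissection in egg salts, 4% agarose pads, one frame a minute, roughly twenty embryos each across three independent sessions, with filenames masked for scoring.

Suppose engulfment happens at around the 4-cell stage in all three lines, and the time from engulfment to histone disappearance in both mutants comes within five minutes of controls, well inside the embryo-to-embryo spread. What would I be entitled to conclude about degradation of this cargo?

I could conclude that timely degradation of the second polar body, scored by histone loss, does not require autophagosomes, though a contribution of a few minutes remains possible.

Could leftover autophagosomes hide a requirement? That is plausible for atg-16.2 alone, since its paralogue atg-16.1 remains. However, ATG-9 has no backup, the stop is early, and maternal-zygotic embryos inherit no wild-type product. Autophagosome formation should be severely impaired, so a process relying on it should slow noticeably. Engulfment is also on schedule, making the intervals comparable.

I'll word the claim around autophagosomes, since direct LGG-1/LGG-2 lipidation on the phagosome membrane is a separate route.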